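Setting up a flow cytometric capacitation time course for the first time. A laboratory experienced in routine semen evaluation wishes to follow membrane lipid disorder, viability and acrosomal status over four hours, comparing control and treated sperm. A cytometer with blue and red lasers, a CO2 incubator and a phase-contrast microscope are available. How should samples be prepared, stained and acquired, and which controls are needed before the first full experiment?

I'd use merocyanine 540 (M540), YO-PRO-1 and PNA-Alexa Fluor 647.

1. Gradient-wash sperm and split into control and treated at 10 million/mL in equilibrated, species-appropriate bicarbonate/BSA medium, at body temperature in 5% CO2.
2. Sample at 0, 15, 30, 60, 120 and 240 minutes, since lipid changes can come early. Check motility and clumping too.
3. Stain each aliquot warm for ten minutes with 25 nM YO-PRO-1 and 1 µg/mL PNA, adding 2.7 µM M540 for the last two.
4. Immediately acquire 10,000 single sperm, scoring M540 and PNA in YO-PRO-1-negative cells.

Pilot one male with unstained, single-stained, fluorescence-minus-one, freeze-killed, vehicle and ionophore controls (ionomycin avoids A23187's fluorescence). Include bicarbonate-free HEPES medium kept outside the CO2. Keep staining time and temperature identical throughout, as both affect M540.

Motile sperm can agglutinate in this medium and get gated out, understating viability and inflating total acrosome reaction. If viability reads well below motility, stain parallel aliquots with fixable viability dye, fix, wash, disperse with 1% Triton X-100 then Accumax, and add FITC-PSA (bright now means acrosome-intact). Validate against motility for your species and timings. M540 still needs unfixed cells, so represents only unclumped sperm.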